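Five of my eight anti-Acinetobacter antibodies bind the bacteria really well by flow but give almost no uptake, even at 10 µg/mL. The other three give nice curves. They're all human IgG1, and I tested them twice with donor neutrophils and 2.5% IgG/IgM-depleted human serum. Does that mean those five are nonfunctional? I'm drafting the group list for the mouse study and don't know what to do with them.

No, you've only shown that they don't drive uptake under one condition. The three good curves tell you the assay works, but antibodies can protect in mice despite looking poor in it.

My best bet is that the five activate too little complement in 2.5% human serum, because epitope density or position limits Fc clustering. Retest at 10% and, if background allows, 20%, with heat-inactivated serum and no-antibody controls. Measure C3b deposition alongside. Little C3b suggests an activation problem, whereas plenty without uptake suggests it is buried beneath the capsule.

Since you're choosing for mice, also run all eight with human neutrophils and 2.5% fresh serum from your mouse strain, with its own heat-inactivated and no-antibody controls. An anti-capsular IgG1 that looks nearly inactive with human complement can work with mouse complement, though this may not hold for Acinetobacter.

Also make sure binding and uptake used the same strain, growth phase and live or fixed preparation. Capsule varies in Acinetobacter and can hide targets that were accessible in your flow sample. On the same plate, titrate from about 0.01 to 100 µg/mL to catch weak activity or a prozone, and check the preps for aggregation if they stay flat.

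For the mouse list, I'd put in the three active antibodies, an isotype control and one or two of the five, choosing any that work in mouse serum, or otherwise strong binders to different epitopes if you can. That tests whether your assay predicts protection. Confirm binding to the live challenge strain first. If space is tight, pool the five in one group at the full dose of each and separate them only if it protects. Record them as "binding, no uptake in 2.5% human serum" and keep them in reserve.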